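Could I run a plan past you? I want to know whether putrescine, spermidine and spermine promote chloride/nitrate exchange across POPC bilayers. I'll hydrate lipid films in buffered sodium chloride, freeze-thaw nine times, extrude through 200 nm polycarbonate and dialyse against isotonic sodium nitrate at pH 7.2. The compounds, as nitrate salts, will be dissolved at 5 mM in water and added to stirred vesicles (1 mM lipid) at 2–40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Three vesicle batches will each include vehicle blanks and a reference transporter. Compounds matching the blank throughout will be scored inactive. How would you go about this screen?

The chloride begins inside the vesicles, and the electrode sees it only once it gets out, so we can check each opportunity for escape. Dialysis removes the external pool, while POPC should retain most of the trapped pool against isotonic nitrate. Background leakage appears in the blank, Triton reveals the total available, and the reference transporter shows that each batch can report exchange.

Now consider what we add. Hydrochloride salts would bring their own signal, but these are nitrates, and a little extra external nitrate is harmless. The top dose is 0.4 mM, which means adding roughly 8% of the volume as aqueous stock. That causes some dilution and a modest osmotic step, but the corresponding water blank should closely reproduce both.

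Could the compounds go missing before reaching the membrane? Greasy transporters can precipitate on addition and look falsely inactive, but these salts are freely soluble, and losses to vessel walls should be negligible at these concentrations. At pH 7.2 they carry roughly two, three and four positive charges, so most will stay in the water rather than enter a zwitterionic bilayer. That makes a flat trace likely, but poor partitioning would be a real reason for inactivity in POPC, which is the question being asked.

Could we get a false rise? Polyamines can aggregate anionic vesicles, but have little hold on neutral POPC. Free amines can bind silver at an electrode surface, but these are overwhelmingly protonated. Triton can disturb the electrode too, though it arrives after the kinetic trace and affects blanks and samples alike. Finally, five minutes could miss extremely slow transport, but loadings up to 40 mol% give even weak activity a fair chance to appear.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and a compound that matches the blank while the reference works can reasonably be scored inactive under these conditions.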